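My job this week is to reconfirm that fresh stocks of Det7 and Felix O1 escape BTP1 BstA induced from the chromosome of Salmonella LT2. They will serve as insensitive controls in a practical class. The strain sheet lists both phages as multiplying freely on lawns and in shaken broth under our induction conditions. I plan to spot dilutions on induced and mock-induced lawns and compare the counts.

These counts arise when single phages start infections that spread far enough through a lawn to leave visible holes. Dividing the titer on induced cells by the titer on mock-induced cells gives efficiency of plating, which should be near one for a phage that escapes.

When would that mislead me? Induced BstA in laboratory enteric hosts often holds back multiplication in liquid more than its spot results imply. If these were untested pairings, I would measure both before describing the defense as weak or absent.

But the sheet already covers broth. These two phages escape there as well, and I am using the same gene, host and induction conditions. I am only reconfirming a behavior on which the assays agree, so another infection and titration for every sample would add little.

I will pour the two sets of lawns, spot tenfold dilutions and include a known sensitive phage to show that induction worked. If that phage is inhibited while Det7 and Felix O1 plate about equally on both lawns, I will release the stocks on the plate results.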